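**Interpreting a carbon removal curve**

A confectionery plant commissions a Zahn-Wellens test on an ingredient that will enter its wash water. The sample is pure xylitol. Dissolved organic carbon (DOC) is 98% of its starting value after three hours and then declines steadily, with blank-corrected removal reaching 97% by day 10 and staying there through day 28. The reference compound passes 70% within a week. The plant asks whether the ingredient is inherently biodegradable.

Before equating DOC loss with biodegradation, consider whether the carbon could have left solution another way. The concern arises with polymers and potentially sorbing chemicals, including soluble ones, whose breakdown products may attach to sludge or glass after the three-hour check. Such materials need oxygen uptake measured alongside DOC.

Here the substance is xylitol, a small, uncharged, highly water-soluble sugar alcohol. It is not volatile, has negligible affinity for sludge, and enters ordinary sugar metabolism without releasing sticky fragments. The usual reading therefore holds, and there is no need to add respirometry.

Calculate removal as 100 × (1 − final blank-corrected DOC/blank-corrected DOC at three hours). Confirm that the reference reached 70% within 14 days, as it did, and compare the test result with the customary 70% level for inherent biodegradability. At 97%, the ingredient passes comfortably.

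Report that xylitol was inherently biodegradable under the test conditions, and attach the curve, the three-hour value and the reference result. Some of the carbon will have become biomass, which is a normal part of biodegradation.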